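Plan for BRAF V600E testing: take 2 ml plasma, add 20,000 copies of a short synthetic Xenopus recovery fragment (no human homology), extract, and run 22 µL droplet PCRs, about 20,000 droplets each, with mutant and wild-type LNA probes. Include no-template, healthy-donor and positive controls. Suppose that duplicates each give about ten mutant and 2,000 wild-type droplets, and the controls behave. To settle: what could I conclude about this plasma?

Droplet PCR divides the sample into thousands of separate reactions, and a droplet lights up only when the primers amplify a template that the probe also recognises. Could the frog fragment imitate or suppress a mutant signal? With no human homology, it offers no matching sites for the BRAF primers or probes. Its copy number also sounds larger than it is. Assuming a length of roughly 150 base pairs, 20,000 copies weigh about 3 femtograms, against roughly 7 nanograms of human DNA in each well. Even if the whole spike entered one reaction, it would average only one small molecule per droplet, far too little to interfere.

The counts can therefore be read directly. About 2,000 wild-type positives among 20,000 droplets correspond to roughly 2,100 copies after Poisson correction, and ten mutant droplets represent about ten copies. The mutant allele fraction is thus about 0.5%. Pooling the duplicates gives around 20 mutant events, for a rough 95% interval of 0.3 to 0.7% from counting error. Ten mutant droplets in each well, with clean no-template and healthy-donor controls, are well above the occasional stray positive expected from this kind of assay.

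This plasma contains BRAF V600E DNA at about 0.5% of BRAF copies. To express that per millilitre, scale the mutant concentration by the reaction volume and the fraction of eluate tested, then divide by the 2 ml extracted, reporting spike recovery alongside it.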